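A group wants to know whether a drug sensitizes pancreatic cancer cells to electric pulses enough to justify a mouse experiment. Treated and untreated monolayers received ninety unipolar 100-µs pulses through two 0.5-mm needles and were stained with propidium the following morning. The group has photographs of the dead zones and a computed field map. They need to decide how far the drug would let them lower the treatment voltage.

The voltage saving follows from the ratio of lethal thresholds. In uniform medium, the field is V × e(r), where V is voltage and e(r) is the simulated field per volt. Killing stops where the field falls to threshold, so evaluating this product at the border gives that threshold.

This assumes the simulation is right. Lethal trains of 100-µs pulses can coat a thin cathode with insulating bubbles, shifting the field unpredictably at both needles.

It also assumes the border stayed put. Overnight, dead cells can detach and survivors move in. Since e(r) falls roughly as 1/r, losing a fifth of the radius adds a quarter to the threshold. A drug that merely slows regrowth could therefore resemble a sensitizer.

Repeat with a 1.2-mm cathode and 0.5-mm anode, centered 2.2 mm apart, and simulate that geometry. Stain at 2–4 hours, measure r from the anode center perpendicular to the electrode line, and divide the treated threshold by the untreated one.

Laboratories report mixed results, so watch for gas and check staining times under both conditions.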